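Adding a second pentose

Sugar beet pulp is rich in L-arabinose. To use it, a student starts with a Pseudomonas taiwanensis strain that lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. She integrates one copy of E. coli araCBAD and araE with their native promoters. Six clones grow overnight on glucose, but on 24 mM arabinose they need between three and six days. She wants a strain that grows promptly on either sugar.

Her best move is to rebuild without araE, retaining araC, araBAD and their divergent promoter region. In this background, araCBAD supports good growth, while araE impairs it despite single-copy integration and native regulation. Overexpression upon induction is the likely, though unmeasured, cause, and would explain the healthy glucose cultures. Arabinose already gets in, perhaps through XylE or a native carrier.

Long, variable lags call for testing for a harmful component before increasing uptake or expression, because the cells that finally grow are often mutants. She should purify colonies from separate late cultures, confirm that they now start promptly, and sequence their cassettes. Recurring stops or frameshifts in araE support its removal. A missense change calls for a deletion to test whether the gene is still needed.

The decisive check is whether the cassette rebuilt in the unevolved parent matches those isolates in both lag and rate, the slope of ln(OD) against time. Findings vary between laboratories, so she should verify this at her working concentration. Scarce arabinose might require weakly expressed transport.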